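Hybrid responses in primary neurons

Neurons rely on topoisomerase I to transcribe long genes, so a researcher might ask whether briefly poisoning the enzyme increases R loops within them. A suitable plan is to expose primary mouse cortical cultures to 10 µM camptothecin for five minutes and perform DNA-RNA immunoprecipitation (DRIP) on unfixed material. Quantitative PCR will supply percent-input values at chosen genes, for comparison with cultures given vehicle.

Give one set of cultures 15 drug-free minutes before lysis, and compare it with a set lysed at once. In cultured human cells given this pulse, immediate lysis misses transient hybrid gains and reduces stable gains at selected loci. The effect is not established in primary mouse neurons, but relying on a rapid harvest alone risks a false negative.

1. Prepare replicate cultures for four groups: drug and vehicle, each with and without recovery.
2. Treat for five minutes. Lyse the immediate groups in buffer containing 0.5% SDS and 62.5 µg/ml proteinase K.
3. Wash the other groups gently with PBS, hold them in drug-free medium at 37°C for 15 minutes, and lyse in the same buffer.
4. Carry out DRIP-qPCR at the target genes and a negative locus. Include a spike-in to track technical variation and RNase H controls to verify hybrid signal.
5. In sister cultures, use potassium/SDS precipitation to confirm that recovery brings topoisomerase I cleavage complexes close to baseline. If it does not, try the shortest interval that does.
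6. Calculate each gain against the vehicle group harvested on the same schedule.

Cleavage complexes contain nicks that reseal after drug removal but become permanent in SDS. These nicks are suspected of destabilizing neighboring hybrids during extraction. The comparison above shows whether recovery helps, and leaves that explanation unsettled. Hybrids may also accumulate during the interval, so a recovered signal need not equal the gain at the end of exposure.

Let the pilot determine the protocol. If neither schedule reveals gains, check the drug's activity and the choice of loci. If all gains are at least as large without recovery, use immediate lysis for those loci. If recovery reproducibly increases any RNase H-sensitive gain, adopt it for both drug and vehicle cultures and report its length.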